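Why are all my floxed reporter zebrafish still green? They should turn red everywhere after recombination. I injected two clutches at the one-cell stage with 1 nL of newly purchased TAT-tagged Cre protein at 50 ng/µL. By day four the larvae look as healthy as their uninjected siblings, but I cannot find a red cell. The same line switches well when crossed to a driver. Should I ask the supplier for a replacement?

Try twenty times more before blaming the vial. You delivered 50 pg, an amount that suits many mRNAs because they are translated repeatedly. Protein is not replenished, and even good TAT-Cre does nothing visible at that level. Inject 1 nL of 1 µg/µL into the cell, giving 1 ng, and expect around two thirds of carriers to be healthy, evenly red and free of green. Do not creep up cautiously, because 0.5 ng mainly gives mosaics, while serious losses are expected around 10 ng. Lots can vary, so go to 2 ng if the larvae are healthy but patchy.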